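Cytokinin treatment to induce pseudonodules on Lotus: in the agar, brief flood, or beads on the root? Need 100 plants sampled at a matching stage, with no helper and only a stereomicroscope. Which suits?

Put it in the agar, which gives 100 plants even exposure with the least handling. Flooding is better for a precisely timed pulse, and beads only for local responses.

1. Add BAP to cooled, nitrogen-free quarter-strength B&D agar. Start around 0.1 µM, piloting 0.01 to 1 µM with solvent controls, since excess stunts roots.
2. Transfer uniform, uninoculated three-day-old seedlings, ten per plate. Allow about 150, adjusting for the pilot's response rate.
3. Mark the root tips, shade the roots, and stagger three batches so each harvest is manageable alone.
4. Inspect through the lids twice weekly from the first week, allowing three weeks or more for clear bumps.
5. Sample at a fixed age and bump size, clearing a few roots to distinguish rounded pseudonodules from pointed lateral root primordia.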